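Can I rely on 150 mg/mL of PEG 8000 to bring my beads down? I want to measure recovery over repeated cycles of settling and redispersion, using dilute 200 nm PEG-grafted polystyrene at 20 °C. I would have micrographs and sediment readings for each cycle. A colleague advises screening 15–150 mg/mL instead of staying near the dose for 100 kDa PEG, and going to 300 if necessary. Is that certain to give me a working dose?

No, it isn't certain, but it is the right screen to run. Short PEG of 2–8 kDa appears to need perhaps 40–50 times the few mg/mL that suffices at 100 kDa. The wide range reaches that region, whereas a small increase could leave you nothing to recover. There is no established onset for 8 kDa specifically, so the lower doses matter too, and going to 300 mg/mL is just the first fallback to try.

Use a 300 mg/mL stock to make final concentrations of 0, 15, 40, 80 and 150 mg/mL at the bead concentration you will cycle. Put 100 kDa controls beside them at 1, 3 and 6 mg/mL. Keep them at 20 °C and record both microscopic clusters and sediment for up to two weeks. Since your recovery measurement depends on reversibility, dilute the flocs below onset and check for single beads.

If only the long-chain controls respond, make a stronger stock and work up toward 300 mg/mL. If the short PEG works, run your cycles at the lowest dose that both settles the beads and lets them redisperse.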